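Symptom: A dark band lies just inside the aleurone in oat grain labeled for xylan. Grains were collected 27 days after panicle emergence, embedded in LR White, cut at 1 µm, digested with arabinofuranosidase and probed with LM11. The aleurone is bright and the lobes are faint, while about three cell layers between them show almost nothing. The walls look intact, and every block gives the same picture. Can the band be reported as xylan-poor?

Probable cause: The xylan is masked. Arabinofuranosidase leaves these layers nearly blank, yet they label strongly after NaOH, probably because alkali removes acetyl groups that the enzyme leaves behind.

Remedy:

1. Swell fresh sections in 2 M urea for 30 minutes and wash thoroughly in PBS.
2. Apply NaOH, starting with 0.1 M for 30–60 minutes at room temperature. Vary strength and time to find the mildest treatment at which labeling plateaus and sections stay intact and attached.
3. Give adjacent sections enzyme or buffer instead.
4. Wash to neutrality and block for 30 minutes in 1% BSA in PBS.
5. Apply LM11 for at least an hour at room temperature, then overnight at 4 °C, and detect as usual.
6. Compare the band across treatments at identical settings, and draw the map from the NaOH sections.

Verification: On unmasked sections, xylanase digestion and antibody preincubation with wheat arabinoxylan should each abolish labeling. Alkali also cleaves ferulate esters and loosens walls, so recovered signal does not prove acetylation. Its brightness does not measure xylan content.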